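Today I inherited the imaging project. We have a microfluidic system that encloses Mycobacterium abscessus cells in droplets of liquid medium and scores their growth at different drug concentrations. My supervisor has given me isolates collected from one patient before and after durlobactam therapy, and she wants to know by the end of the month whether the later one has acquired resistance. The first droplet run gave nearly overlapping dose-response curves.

I need to put both isolates on durlobactam agar before answering. Droplets are tiny broth cultures, and broth can show a twofold shift or none when PonA1 loss raises the agar MIC beyond sixteenfold. I don't know that droplets escape this, so overlapping curves settle nothing.

I'll spot the pair together on 7H10, doubling the drug from 1 to at least 128 mg/L, and read on day five. If the later MIC divided by the earlier is at least four, and again on an independent repeat, I'll report reduced susceptibility whatever the images show.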